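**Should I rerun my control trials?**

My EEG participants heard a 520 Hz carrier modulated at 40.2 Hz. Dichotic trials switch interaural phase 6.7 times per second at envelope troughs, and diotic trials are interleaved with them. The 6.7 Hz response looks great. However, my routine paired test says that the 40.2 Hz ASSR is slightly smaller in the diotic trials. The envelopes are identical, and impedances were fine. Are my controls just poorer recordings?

Treating equal ASSRs as the mark of equal quality assumes that only the envelope contributes to that bin. Your switching response has harmonics, and 6 × 6.7 is exactly 40.2. A small harmonic of amplitude H and relative phase φ shifts the peak by roughly H cos φ. Longer epochs won't help.

You might predict a dichotic drop, since isolated phase changes suppress the ASSR, but a modest rise is expected with settings like yours.

Before rerunning anything, average complex spectra from epochs holding whole switching cycles, and look at 33.5 and 46.9 Hz. Are there dichotic peaks about as large as your ASSR difference? If so, overlap is plausible, though unproven, because rhythmic modulation of the ASSR could also create them. Don't subtract their magnitudes, as that ignores phase. Report envelope encoding from the diotic trials, and keep the data if nonharmonic noise and rejection rates look good.

Next time, modulate at 80.4 Hz. The harmonics have largely died away there, making your paired test a safer check.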